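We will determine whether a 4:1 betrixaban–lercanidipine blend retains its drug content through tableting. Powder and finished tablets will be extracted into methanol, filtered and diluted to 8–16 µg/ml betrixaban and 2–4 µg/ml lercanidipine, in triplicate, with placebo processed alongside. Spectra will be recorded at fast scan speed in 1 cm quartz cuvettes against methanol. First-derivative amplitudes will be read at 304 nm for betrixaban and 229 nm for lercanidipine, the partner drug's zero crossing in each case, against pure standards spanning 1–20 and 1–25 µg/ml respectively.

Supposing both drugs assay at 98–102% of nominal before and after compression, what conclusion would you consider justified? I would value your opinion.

A first-derivative spectrum records the slope of absorbance against wavelength. Where one drug's spectrum has zero slope, it contributes nothing to the derivative at any concentration in the linear range, and the remaining amplitude measures its partner. Differentiation also removes constant baseline offsets. Here, both sets of working concentrations lie within their calibration ranges, and the processed placebo will reveal any excipient contribution.

The more demanding measurement is lercanidipine at 229 nm, since betrixaban is present in fourfold excess. I considered whether fast scanning could displace the zero crossing enough to let betrixaban contribute there. However, a consistent displacement would affect powder and tablets alike, as they share the same settings and nominal drug ratio. To conceal a real loss, the error would have to be nearly absent from the powder readings, then appear in the tablet readings at just the size and sign needed to restore them to nominal. Random scan noise would instead appear as scatter among the triplicates. Recoveries of 98–102% at both stages leave little room for either effect to matter.

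I would therefore conclude that the blend retains its content of both betrixaban and lercanidipine through tableting, within the few percent that the assay can resolve, and that the 4:1 ratio is preserved. Near-nominal recovery from the tablets also indicates that compression has not impaired extraction into methanol. A difference of one or two percentage points between stages would be compatible with ordinary analytical variation.

For each drug, report the mean and standard deviation before and after compression, together with the tablet-to-powder ratio and its confidence interval. A suitable statement would be: "Both drugs assayed at 98–102% of nominal in powder and tablets, with no appreciable loss of content under the compression conditions used."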